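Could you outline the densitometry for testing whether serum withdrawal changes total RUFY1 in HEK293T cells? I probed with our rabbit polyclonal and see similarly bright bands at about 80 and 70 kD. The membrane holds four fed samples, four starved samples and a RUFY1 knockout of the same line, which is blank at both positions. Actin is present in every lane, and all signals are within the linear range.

A band belongs in a protein's total when it disappears on depletion of that protein, tested with the antibody actually in use. Size alone can mislead. In HeLa lysates, for instance, Santa Cruz sc-398740 gives a 70 kD band that resists RUFY1 knockdown and must be excluded. Your knockout lane is blank at both positions with your own antibody and cell line, so both bands qualify and you can sum them as usual.

1. Draw a box around each band, using consistent sizes across lanes, with background taken from a nearby empty region.
2. With the image showing bright bands on black, compute each signal as area × (band mean − background mean).
3. For each lane, calculate (S₈₀ + S₇₀) / S_actin.
4. Divide every value by the average of the fed lanes, and compare the groups across biological replicates.

Report the result as total RUFY1, and show the knockout lane in the figure. HEK293T cells express the two isoforms about equally, so dropping the lower band would discard roughly half of the protein you want to measure.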